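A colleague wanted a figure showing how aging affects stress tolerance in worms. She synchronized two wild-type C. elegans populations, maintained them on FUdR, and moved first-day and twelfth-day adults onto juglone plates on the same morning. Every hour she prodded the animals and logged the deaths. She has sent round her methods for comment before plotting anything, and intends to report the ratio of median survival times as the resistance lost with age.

Testing both groups together was sound, but the ratio cannot be read as resistance lost. It assumes that day 1 is the high point. On acute juglone, day 1 can be the weakest age, below even day 12, with the maximum around day 3. Her figure could show an improvement and miss the entire decline.

The essential revision is to test days 1, 3, 5, 8 and 12 and calculate loss from whichever survives best. Findings vary among laboratories, so she should pilot her own dose and record hours since the final molt.

She should also rank those ages on 2–4 mM paraquat and under heat, which requires no uptake. A reversal seen only on juglone should be called assay-specific and repeated before it is explained. Young adults might absorb more juglone, but that is untested, and defenses may really strengthen. Resistance in liquid can increase to roughly day 6 at 42°C and day 10 in strong peroxide, and impaired feeding does not abolish the peroxide increase.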